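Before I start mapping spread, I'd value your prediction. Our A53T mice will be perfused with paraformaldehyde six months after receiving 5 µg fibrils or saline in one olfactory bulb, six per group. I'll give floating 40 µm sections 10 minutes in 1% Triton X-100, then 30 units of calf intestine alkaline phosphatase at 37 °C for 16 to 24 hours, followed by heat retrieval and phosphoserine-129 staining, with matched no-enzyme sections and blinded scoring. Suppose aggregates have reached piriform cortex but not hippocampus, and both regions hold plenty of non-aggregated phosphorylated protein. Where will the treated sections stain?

What stands out is that the phosphatase comes before heat retrieval, so it meets the aggregates while they are still tightly packed. Phosphates on non-aggregated synuclein are exposed and can be removed, whereas many within inclusions are shielded, and retrieval then helps the antibody reach them.

Could the digestion simply fail to finish and leave normal protein looking resistant? One unit turns over roughly a micromole of small substrate per minute, while a section holds at most nanomoles of protein-bound phosphate. Even if fixed protein is a far poorer substrate, 30 units for 16 to 24 hours is an enormous excess. Access should be adequate too, since a permeabilised floating section is open on both faces, leaving only 20 µm to its centre. Antibodies of similar size routinely cover that overnight. Your treated saline sections will also show how fully the normal pool clears, so I wouldn't lengthen the incubation.

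I'd expect the treated sections from fibril-injected mice to stain in piriform cortex, with distinct neurites and cell-body inclusions against a much cleaner background, probably strongest on the injected side. Any aggregates in the injected bulb will stain as well. The hippocampus should be essentially blank, as should both regions in saline mice. Without enzyme, both regions will show diffuse or finely punctate staining in both groups, partly obscuring the piriform inclusions.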